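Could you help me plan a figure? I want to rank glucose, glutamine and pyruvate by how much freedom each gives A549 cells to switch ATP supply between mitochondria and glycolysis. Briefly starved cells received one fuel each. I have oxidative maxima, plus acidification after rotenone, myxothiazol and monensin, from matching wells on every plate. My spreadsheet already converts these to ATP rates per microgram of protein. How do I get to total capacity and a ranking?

Before ranking anything, look at the glycolytic maxima your spreadsheet assigns to glutamine and pyruvate. They should theoretically be zero, but this treatment can leave unexplained acidification worth perhaps a sixth of the glucose value. Taken literally, it can give sugar-free cells substantial switching freedom that they may not have.

First, confirm that timing matched and that you used blanks and each medium's own buffering power. Correcting for CO₂ will not help once respiration has stopped.

Next, call the glucose maximum G and each sugar-free value B. Show B/G, and label B as apparent capacity, without claiming that those fuels feed glycolysis. Rely on your own ratio, since little is known about how it varies between lines.

Then add the oxidative and glycolytic maxima and calculate flexibility twice, once as measured and once with B removed within each experiment. Plot both, and claim only rankings that agree.

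The subtraction is unvalidated for glucose wells. To test it, measure lactate there and in glutamine wells. Acid exceeding lactate by about B with glucose supports subtracting.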